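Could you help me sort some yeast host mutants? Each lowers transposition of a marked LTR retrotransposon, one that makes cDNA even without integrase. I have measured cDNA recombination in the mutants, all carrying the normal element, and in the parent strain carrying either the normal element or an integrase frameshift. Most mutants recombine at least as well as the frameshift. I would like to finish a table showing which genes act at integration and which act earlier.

Recombinants arise when cDNA reaches the nucleus and recombines with homologous DNA. Integrase protein raises their number even without catalysis, possibly by protecting cDNA, though that explanation is unproven. Your frameshift loses this help, while a host blocked only at integration keeps it. Comparing the two lets earlier defects pass.

Before filling in the table, make several integrase active-site substitutions and confirm that they abolish integration but preserve protein levels. Assay them beside your other strains with the same reporter, counting recombinants per viable cell in liquid culture.

Call their mean, as a fraction of wild type, B. Divide each host mutant's fraction, R, by B. For Tf1, B is about two-thirds and the frameshift gives a little under half, so merely matching the frameshift leaves a mutant roughly a third short.

Set a cutoff for R slightly below your own B, guided by allele and replicate scatter. Below it, suspect expression, reverse transcription, nuclear import or recombination itself. Set aside any strain with Gag or integrase down twofold or more, and list the remaining passes as late-step candidates.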